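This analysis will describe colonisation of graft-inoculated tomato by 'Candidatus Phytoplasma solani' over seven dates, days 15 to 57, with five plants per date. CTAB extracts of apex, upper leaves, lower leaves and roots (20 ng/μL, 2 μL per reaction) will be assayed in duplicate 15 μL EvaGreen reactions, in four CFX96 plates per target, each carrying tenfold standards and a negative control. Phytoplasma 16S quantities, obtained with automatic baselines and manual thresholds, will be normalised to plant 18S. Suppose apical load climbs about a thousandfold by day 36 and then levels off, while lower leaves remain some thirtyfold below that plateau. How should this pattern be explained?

The pattern will be read as preferential colonisation of the growing apex, with load per unit of plant DNA reaching a ceiling around day 36. Phytoplasmas live in sieve tubes and travel with assimilates towards sinks, where they multiply. Mature lower leaves export sap and so receive fewer. The plateau suggests that accumulation then only keeps pace with host tissue.

Differences between plates are too small to explain this. A thousandfold rise is roughly ten cycles and a thirtyfold gap roughly five, whereas run shifts are typically under one cycle and are largely corrected by each plate's standards. Both contrasts will therefore be reported as biological differences in load.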